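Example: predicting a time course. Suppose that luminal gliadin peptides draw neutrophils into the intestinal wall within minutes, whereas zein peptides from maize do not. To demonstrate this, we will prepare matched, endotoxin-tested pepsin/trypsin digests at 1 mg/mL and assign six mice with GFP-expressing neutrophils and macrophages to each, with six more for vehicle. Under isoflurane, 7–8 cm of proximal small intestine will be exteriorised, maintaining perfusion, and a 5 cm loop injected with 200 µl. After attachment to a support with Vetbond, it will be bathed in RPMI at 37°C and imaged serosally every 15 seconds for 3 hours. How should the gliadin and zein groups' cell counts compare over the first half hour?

If I were a neutrophil passing through this gut, what would I meet? First the abdomen opens, and my vessel is handled and briefly cooled. The loop is then filled, glued and warmed. The endothelium responds within minutes by displaying P-selectin, so I may roll and occasionally stick, whatever is in the lumen. With perfusion maintained and the bath at 37°C, I keep arriving and remain able to respond.

Could that handling pass for a gliadin effect? It would have to differ systematically between groups, or recruit so strongly that gliadin had little left to add. But I meet the same surgery, distension and glue in the zein and vehicle mice. After gentle handling, the heavy influx also tends to build over hours, as endothelial activation and chemokine production increase. I would expect a modest shared background in the first half hour, which the vehicle group will measure.

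Now I picture the peptide. It is already digested and is delivered straight into a confined segment, and its proline-rich stretches resist further breakdown, so the stimulus should persist during mounting. The response may therefore have begun before the first frame. To hide a difference, though, the delay would have to outlast the response, and recruited neutrophils remain in tissue for hours. Timing from injection and keeping the mounting interval consistent is enough. Resident macrophages will also glow, but they contribute a fairly steady baseline and are distinguishable by their branched shape and slow movement.

On the stated premise, I expect the gliadin counts to rise above the zein counts within the first half hour, with cells arresting in vessels and then entering the wall. Zein should track vehicle, staying flat or drifting slightly upwards. Gliadin may already be a little ahead when imaging starts, and the gap should widen over that period.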